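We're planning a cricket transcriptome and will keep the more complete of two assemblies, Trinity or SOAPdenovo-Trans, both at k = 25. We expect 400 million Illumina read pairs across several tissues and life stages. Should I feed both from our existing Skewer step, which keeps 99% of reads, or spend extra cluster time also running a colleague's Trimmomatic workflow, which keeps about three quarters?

Most people would worry about throwing away coverage, but three quarters of 400 million pairs is still ample.

What concerns me is having one input treatment serve two unlike contestants. If their needs differ, uniformity handicaps one of them. Cell biologists see this when the support cells needed by primary lung cells make stem-cell-derived ones lose their identity, so that matched cultures understate the resemblance.

Your matched condition is gentle trimming. With plant reads it gives Trinity a small gain, while SOAPdenovo-Trans at k = 25 can find only half the BUSCO genes it otherwise would. I can only suspect the same for crickets, but it could have you keeping the wrong assembly.

So spend the cluster time, and choose trimming separately for each assembler. Run Rcorrector first, and set Trimmomatic to adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Don't relax it to rescue reads. Compare BUSCO recovery under both regimes, and give SOAPdenovo-Trans additional strict runs at k = 21 and multiple k-mers, where it can draw level with Trinity or pass it.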